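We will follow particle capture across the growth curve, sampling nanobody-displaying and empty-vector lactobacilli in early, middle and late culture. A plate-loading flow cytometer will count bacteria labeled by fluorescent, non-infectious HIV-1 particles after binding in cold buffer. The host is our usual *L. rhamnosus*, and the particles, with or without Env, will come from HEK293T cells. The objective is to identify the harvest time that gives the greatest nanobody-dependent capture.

Each harvest will have its own background well, containing empty-vector cells with Env-bearing particles. Env-deleted particles are unsuitable for that role because they label about three times as many empty-vector cells, and subtracting their signal removes roughly half the capture.

All binding wells will contain 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL). It decreases Env-deleted sticking about four- to sixfold while leaving Env-bearing binding to display cells intact. Env-bearing background is also unchanged, so the Env-deleted wells will read below it and would exaggerate capture if subtracted.

For each harvest, both strains will receive both p24-matched stocks at one fixed dose, with 3 × 10⁷ bacteria per well in PBS with 2% BSA and the sugar. Plates will stand for 4–5 hours at 4 °C before washing, fixation and acquisition. Separate wells will be stained to measure the fraction displaying the nanobody.

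We will select the harvest with the largest difference in percent fluorescent bacteria between display and empty-vector cells given Env-bearing particles.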